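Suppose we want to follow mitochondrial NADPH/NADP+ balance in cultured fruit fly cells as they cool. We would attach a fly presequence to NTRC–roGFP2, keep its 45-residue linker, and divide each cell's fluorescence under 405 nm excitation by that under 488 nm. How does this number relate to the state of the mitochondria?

Each channel sums light from every sensor molecule, so R = fR(mito) + (1 − f)R(cytosol), where f is the mitochondrial share of the 488 nm signal. Calling R mitochondrial assumes that f is near one.

In HeLa cells this assumption fails: the 45-residue fusion remains cytosolic, probably through failed import, while the 30-residue version reaches mitochondria. Fly cells therefore need checking. Image both lengths against a mitochondrial marker, holding vector and presequence constant, and try shortening first if targeting fails. Interpret R only for a construct whose fluorescence is mitochondrial.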